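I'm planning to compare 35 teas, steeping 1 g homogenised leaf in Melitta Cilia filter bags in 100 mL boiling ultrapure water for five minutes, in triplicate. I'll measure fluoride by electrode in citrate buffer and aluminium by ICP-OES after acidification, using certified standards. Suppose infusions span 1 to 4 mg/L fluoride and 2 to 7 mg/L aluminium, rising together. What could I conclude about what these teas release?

We can begin with a mass balance. In 100 mL, our ranges amount to 0.1 to 0.4 mg fluoride and 0.2 to 0.7 mg aluminium. Could the bag supply that? At roughly half a gram, it would have to release 200 mg/kg fluoride and 400 mg/kg aluminium to explain even the lowest readings. That is implausible for food-grade filter paper, whereas tea plants routinely accumulate both elements at hundreds of milligrams per kilogram. Identical bags would also add a similar amount to every cup, so they could not create the spread. A bag-only infusion would document any small offset.

We might also wonder whether aluminium hides fluoride from the electrode, but excess citrate frees nearly all of it at these concentrations.

We can therefore conclude that these teas release about 0.1 to 0.4 mg fluoride and 0.2 to 0.7 mg aluminium per gram under this brewing procedure, varying three- to fourfold, and that teas releasing more of one tend to release more of the other. That fits their joint accumulation in leaves, although it does not establish their chemical form. The figures describe five-minute release from homogenised leaf, which may exceed release from intact leaves.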